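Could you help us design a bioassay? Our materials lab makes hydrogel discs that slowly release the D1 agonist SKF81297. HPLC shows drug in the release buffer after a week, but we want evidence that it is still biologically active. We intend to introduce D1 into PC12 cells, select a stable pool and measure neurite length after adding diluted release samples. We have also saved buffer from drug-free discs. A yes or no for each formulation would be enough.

Keep D1 blocked while you raise the cells, and replace the blocker with reserpine when you test your samples. PC12 cells secrete dopamine, and once they carry D1 they put out neurites in plain medium. A selected pool still does so. Your blank could then look much like your release sample, and you might reject a good formulation.

1. From transduction, include 10 µM haloperidol at every feed and passage. Culture on collagen I in RPMI with glutamine, 10% horse serum and 5% fetal bovine serum.
2. Seed the assay plate without withdrawing haloperidol.
3. One day later, wash thoroughly. Residual antagonist would make the released drug seem weaker.
4. Change to medium with 10 µM reserpine, which empties dopamine stores by preventing vesicular uptake. It must remain in samples and blanks until the end, because washed cells otherwise start sprouting again.
5. Add release samples, equally diluted blank buffer, or fresh 10 µM SKF81297. The fresh drug should produce neurites within 48 hours, showing that the cells can still respond.
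6. Image at 48–72 hours. Activity equals neurite length per cell with reserpine plus sample, minus that with reserpine plus blank.

Before spending your samples, pilot the wash count and any reserpine pretreatment, aiming for healthy cells, quiet blanks and a strong positive control. Without any drugs, your pool should have clearly more neurites than parental cells. Either reserpine or the D1 antagonist SCH-23390, alone at 10 µM, should suppress that excess. If only SCH-23390 does, depletion may be incomplete or the receptor constitutively active. Agonist-driven growth should also be sensitive to the MEK inhibitor U0126 at 10 µM, but not to the PKA inhibitor H89 at 30 µM.

These concentrations are starting values from one line, and dopamine's role is inferred from drug effects. Use the cells for your yes or no, and keep HPLC for quantities.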